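An amyloid researcher would naturally assume that if a compound stops protein clusters forming on fibrils, any activity it abolishes came from that route. But such an inhibitor can also disarm clusters that have already formed from free protein. Their activity disappears as well, and their origin is misread.

A botanist might likewise expect streptomycin, which stops protein production inside chloroplasts, to spare a pigment-clearing enzyme made elsewhere. Clearance slows anyway, possibly as an indirect response to blocked repair, even when the usual fluorescence test shows no additional damage.

In both fields, knowing what an inhibitor blocks leaves open what else it changes. The neighbouring process needs its own measurement.

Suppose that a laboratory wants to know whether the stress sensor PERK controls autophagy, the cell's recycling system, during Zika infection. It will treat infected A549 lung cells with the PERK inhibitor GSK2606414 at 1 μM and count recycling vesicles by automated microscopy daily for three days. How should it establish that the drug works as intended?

Once again, a compound's effect is standing in for a pathway's role, and any connected pathway it disturbs will be silently included. The neighbour here is IRE1α, a second sensor in the same membrane. If both promote recycling, PERK could collect undeserved credit, like the fibril route. If they pull against each other, its role could be hidden.

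No analogy supplies the timing, which is a fact about these infected cells. On limited evidence, the drug partly lowers IRE1α phosphorylation, a mark of activation, at 48 and 72 hours but not at 24. The reason is unknown, and varying the dose doesn't disentangle the effects. The customary downstream markers, ATF4 and spliced XBP1, fade while both sensors are still phosphorylated.

The laboratory should therefore blot phosphorylated and total IRE1α alongside PERK on all three days, with and without drug, in at least three independent experiments. For any day when both sensors are affected, it should deplete PERK and count the vesicles again.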